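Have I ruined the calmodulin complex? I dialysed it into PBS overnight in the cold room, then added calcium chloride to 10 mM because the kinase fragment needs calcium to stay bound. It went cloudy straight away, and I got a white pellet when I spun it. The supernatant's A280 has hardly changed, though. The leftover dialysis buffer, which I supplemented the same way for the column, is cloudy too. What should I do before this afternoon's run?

Almost certainly not. The white pellet is calcium phosphate, which forms readily when 10 mM calcium meets PBS. Your protein-free buffer did the same, and the steady A280 says the protein is still in solution.

Keep the cloudy buffer off the column. Make fresh 20 mM HEPES or Tris at pH 7.5 with 150 mM NaCl and 2 mM calcium chloride, plus your usual reducing agent, and filter it. Filtering the old buffer won't rescue it, because much of the calcium has precipitated and more solid can form. If the column or lines contain PBS, flush with one to two column volumes of water before equilibrating with two of the new buffer.

Spin the sample at top speed for ten minutes, then pass the supernatant through a desalting column into the new buffer. Add no more calcium until the phosphate is gone. Give it 15 to 30 minutes on ice so that any released fragment can rebind, spin again and load.

Check the peak on a gel for both partners, and keep the pellet until then. If the fragment is low, dissolve the pellet in EDTA and run some to see whether it was carried down. If cloudy buffer has already reached the column, wash with water, then 50 mM EDTA at pH 8 if the resin allows, then water again.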